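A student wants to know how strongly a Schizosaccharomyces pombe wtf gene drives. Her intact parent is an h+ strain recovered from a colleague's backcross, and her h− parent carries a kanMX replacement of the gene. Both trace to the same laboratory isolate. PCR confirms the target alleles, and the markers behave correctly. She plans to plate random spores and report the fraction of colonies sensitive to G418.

**Question 1. Why are her strain checks insufficient?**

They ignore the other wtf genes. During an ordinary cross, a paralog can acquire driver sequence, apparently by gene conversion, and become an antidote. Strains from one isolate can therefore differ in a suppressor that weakens or hides drive. Direct laboratory evidence is limited and the frequency is unknown, so she must examine her own stocks.

**Question 2. What should she do before mating?**

She should rank the paralogs by protein similarity to the target's poison, keeping imperfect matches. Close antidote-only genes come first; these lack the short poison transcript or its start codon near exon 2. In both actual parents, she should amplify the target locus and each candidate with unique flanking primers and Sanger-sequence the entire genes. Long-read genome sequencing is an option if candidates are numerous.

She should then align each allele to its reference, the other parent's allele and the driver, inspecting copied tracts, the last exon, repeat counts and C-terminal residues. If a suspect appears, she should switch to a verified stock or delete the locus in both parents.

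**Question 3. How can she confirm suppression and interpret the counts?**

Similarity is not proof, so she needs crosses with and without the suspect. Driver transmission T in the suppressor-free cross gives the fraction of unprotected spores killed, k = 2 − 1/T.

With a fully effective suppressor, she should expect T = 1/[2 − k(1 − p)], where p is the fraction of driver-free spores inheriting it. Here p is the recombination fraction r if only the intact parent carries it, 1 − r if only the deletion parent does, and 1 if both do. She should estimate r from driver-bearing spores alone, because killing distorts the others. In a double heterozygote, spores lacking both genes should be depleted.

If no drive appears, she should test one integrated copy in a divergent isolate against an empty vector before declaring the gene inactive.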